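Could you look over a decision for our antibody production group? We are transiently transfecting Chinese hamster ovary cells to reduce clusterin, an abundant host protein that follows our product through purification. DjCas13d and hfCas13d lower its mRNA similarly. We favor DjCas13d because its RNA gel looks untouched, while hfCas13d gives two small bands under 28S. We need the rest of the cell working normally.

Your gel compares different orthologs, which may favor different substrates. DjCas13d can spare rRNA yet disrupt far more genes, so keep both candidates. Express each from the same backbone with untargeted mCherry, using clusterin and non-targeting guides in quadruplicate. After 48 hours, subtract background and calculate targeting fluorescence divided by that enzyme's non-targeting fluorescence. With knockdown comparable, take the enzyme closest to one if the gap exceeds replicate variation, even if it fragments rRNA. The evidence comes from human and mouse cells with overexpressed targets, so verify your choice by RNA-seq.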